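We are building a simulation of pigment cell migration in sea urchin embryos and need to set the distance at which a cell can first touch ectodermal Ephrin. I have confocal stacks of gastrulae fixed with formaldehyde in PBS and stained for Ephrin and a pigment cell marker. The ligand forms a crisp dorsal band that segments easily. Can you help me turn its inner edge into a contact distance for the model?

A distance taken from that edge could be up to 15 µm too short, forcing your simulated cells to reach the epithelium before meeting any ligand. Most Ephrin signal is carried on cytonemes, slender projections from the basal surface. Formaldehyde in PBS or seawater, like methanol, loses them and leaves a plausible band.

Get the parameter from new embryos. Remove nearly all their seawater and fix for 20 minutes in PEM fixative, which preserves the projections, probably by stabilizing their cytoskeleton. Try at least 20 volumes of fresh 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8, at room temperature. This is a generic starting recipe, so first confirm long basal threads with phalloidin and check that your pigment marker still works.

After gentle washing and staining, image at least 15 µm beneath the ectoderm. Measure perpendicular distances from the basal surface, located by DIC, to the farthest Ephrin signal on each actin-positive thread, using ventral threads as background. Give the model that distribution, treating it as possible contact, since location alone does not demonstrate signaling.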